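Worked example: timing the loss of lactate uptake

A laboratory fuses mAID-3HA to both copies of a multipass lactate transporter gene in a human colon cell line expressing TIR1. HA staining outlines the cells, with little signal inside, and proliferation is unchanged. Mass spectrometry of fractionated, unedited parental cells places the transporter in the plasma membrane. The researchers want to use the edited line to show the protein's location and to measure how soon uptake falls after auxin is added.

An image of a tag reports the whereabouts of the fusion protein, which need not be those of the native one. A degron can leave much of a multipass protein in the endoplasmic reticulum or Golgi while a minor delivered fraction keeps cells growing. When the fusion is the only evidence of location, a separate knock-in bearing just a small epitope is therefore needed.

In this case the location was established without any tag. Fractionation put the native transporter in the plasma membrane, and the fusion appears there too, with no substantial internal pool. The existing line is sufficient for both purposes, and the work proceeds in the ordinary way.

1. Co-stain untreated cells for HA and a plasma membrane marker. Use parental cells to judge nonspecific staining.
2. Subtract background, divide the signal within the membrane mask by the whole-cell signal, and report this fraction together with the fractionation result.
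3. Add auxin and collect samples over the first few hours. Blot for HA and identify the earliest time at which the protein is essentially gone.
4. Measure initial lactate uptake rates at the same times, normalizing to cell number or total protein. Early measurements are the least affected by adaptation.
5. Run untreated edited cells and parental cells with and without auxin in the same assay. These separate the consequences of depletion from any effect of the tag on activity, or of auxin itself on transport.
6. Restore a degron-free copy of the transporter to check that uptake recovers, and confirm the defect with an independent knockdown such as siRNA.

The report can state that the transporter resides in the plasma membrane. It should rest that statement on the agreement with unedited cells, since normal proliferation and efficient degradation would not by themselves establish it.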